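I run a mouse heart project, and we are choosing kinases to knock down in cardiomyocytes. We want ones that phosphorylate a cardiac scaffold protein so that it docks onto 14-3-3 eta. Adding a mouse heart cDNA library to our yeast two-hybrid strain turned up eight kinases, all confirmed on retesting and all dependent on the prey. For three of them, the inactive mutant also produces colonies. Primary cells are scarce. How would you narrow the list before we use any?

The customary cut would remove those three, but it assumes that a kinase has only one way of helping. An enzyme may clasp both the scaffold and 14-3-3, producing colonies even when inactive, and still phosphorylate the scaffold when active. Treat the three as unresolved and make your cut in an easily transfected mammalian line.

For each of the eight, set up replicates of scaffold plus active kinase, inactive kinase or empty plasmid, and verify similar expression. Obtain two numbers from each condition. One is the immunoprecipitated scaffold's phosphoprotein signal over its total protein signal. The other is the scaffold recovered on recombinant 14-3-3 beads over the input.

Move a kinase forward if its active version raises both numbers clearly beyond the variation of both controls, whatever the colonies suggested. A flat result means only "not detected", particularly if your scaffold already carries many phosphates.

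Among those that pass, start with any that needed activity in yeast and do not co-immunoprecipitate with 14-3-3. Your knockdowns will then test whether these overexpression findings apply in heart cells.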